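Dear student,

If volunteers felt scarcely more detached after staring into a mirror than after a nature video, you might decide that mirrors do little. But watching a video alone in dim light itself brings on detachment, possibly through passive immersion. Any control that travels partway towards the treatment makes the remaining distance look small.

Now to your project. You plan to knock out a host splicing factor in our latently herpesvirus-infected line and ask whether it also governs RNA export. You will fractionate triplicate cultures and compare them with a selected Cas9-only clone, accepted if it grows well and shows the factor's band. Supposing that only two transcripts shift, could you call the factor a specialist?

Your only reference will have been through a substantial procedure, which could move it towards the knockout and narrow the gap. The knockout is your mirror, and the selected clone may be your video. If it is short of the factor, many transcripts could be poorly exported in both, and a generalist would pass for a specialist.

So you could not say that yet. Cas9 control clones can make far less protein than their parents while keeping a band and an essential function. This is known from one line and unexplained, so test yours. Blot several controls against serial dilutions of parental lysate, choose those near the parental level, and fractionate parental cells too. Until then, write that two transcripts differed between these clones, and that wider effects at normal levels remain possible.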